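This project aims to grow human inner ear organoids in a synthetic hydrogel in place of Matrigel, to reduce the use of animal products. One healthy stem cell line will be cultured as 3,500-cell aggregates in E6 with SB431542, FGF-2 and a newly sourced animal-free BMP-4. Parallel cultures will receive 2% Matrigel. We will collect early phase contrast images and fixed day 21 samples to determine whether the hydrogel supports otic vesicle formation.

BMP-4 will be calibrated before the materials are compared, because an inherited dose could make both arms fail. A given lot generally performs alike across healthy lines, yet changing source may raise the requirement from 1.25 to 20 ng/mL. This sixteenfold figure is anecdotal and serves only to set our range.

Both arms will receive 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL on day 0. Outer epithelial thickness will be recorded on day 3 at three locations on each of ten aggregates per condition. Aggregate means will then be averaged. In Matrigel, the reference dose will be the one closest to 36 µm, with an anticipated SD of around 6 µm.

The target has a mixed record across laboratories and is untested in synthetic gels. Several doses from each arm will therefore continue to day 21 and be scored for vesicles expressing CDH1, TFAP2A, SOX10, SOX2 and SIX1. Materials will be compared at their respective best doses. If the hydrogel supports otic vesicles, the day 3 thickness of its best condition will become the target for calibrating later lots.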